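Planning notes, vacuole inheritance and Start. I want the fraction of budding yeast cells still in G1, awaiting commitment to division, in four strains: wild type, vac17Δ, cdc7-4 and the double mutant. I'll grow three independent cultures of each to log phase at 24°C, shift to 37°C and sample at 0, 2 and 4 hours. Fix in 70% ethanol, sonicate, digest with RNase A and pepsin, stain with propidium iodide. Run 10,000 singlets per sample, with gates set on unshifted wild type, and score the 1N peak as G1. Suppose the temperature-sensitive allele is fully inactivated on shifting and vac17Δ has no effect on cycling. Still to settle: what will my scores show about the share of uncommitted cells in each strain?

Propidium iodide reports DNA content, so the 1N peak contains every cell that has not replicated, whether or not it has passed Start. Does that distinction matter here? In cycling cells it matters little, because replication follows Start quickly. However, Cdc7 is needed to fire replication origins, downstream of Start. At 37°C, cdc7-4 cells will still commit and bud, but their DNA will stay unreplicated. Cells already beyond replication will divide, and their progeny will reach the same block. Two to four hours is roughly one to two or more generations, enough for most of the culture to collect there.

Gating on wild type cannot separate these committed cells from true G1 cells. I should score budding in at least 200 cells from each sonicated sample and use the unbudded fraction as my estimate. Nuclear Whi5-GFP would give a more direct measure of cells before Start.

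Wild type and vac17Δ will give similar 1N scores, roughly 25–40%, perhaps with a transient rise after the heat shift, and these will approximate their uncommitted shares. The cdc7-4 and double mutant cultures will start near those values, then become predominantly 1N by 2–4 hours, to the same extent as each other. My scores will therefore suggest a strong G1 arrest in both cdc7-4 strains, when most of those cells are budded and past Start, and few are actually uncommitted.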